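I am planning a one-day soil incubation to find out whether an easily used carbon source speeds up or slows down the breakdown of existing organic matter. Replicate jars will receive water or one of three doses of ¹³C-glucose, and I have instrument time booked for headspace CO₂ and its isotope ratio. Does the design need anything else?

Add a parallel ¹⁵N pool dilution assay. Microbes may burn the sugar while attacking organic matter for nitrogen, so CO₂ alone can give even the wrong direction. Simply tracking ammonium concentration fails too, because uptake conceals production.

Set up moisture-matched jars for every treatment and mix in about 3 mg N per kg as 99 atom% ¹⁵NH₄Cl. Extract separate sets with 1 M KCl immediately and after 4 and 24 hours. Collect ammonium on acid traps by MgO diffusion, then determine its amount per soil mass, M, and ¹⁵N atom% excess, E. Check beforehand that your largest dose leaves measurable ammonium.

Gross mineralisation over time t is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) when M stays constant.

Present this and soil-derived CO₂ separately, each minus its control. Matching directions strengthen your conclusion. Lower respiration with higher mineralisation means the fluxes have decoupled, and you cannot claim slower breakdown. The nitrogen rise suggests faster breakdown without proving it. Support across soils is limited, and nitrogen-rich ones may respond little.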